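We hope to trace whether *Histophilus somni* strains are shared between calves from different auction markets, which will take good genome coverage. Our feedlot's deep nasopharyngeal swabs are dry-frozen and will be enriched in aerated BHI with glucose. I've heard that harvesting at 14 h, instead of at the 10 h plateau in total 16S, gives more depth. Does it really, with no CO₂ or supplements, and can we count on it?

Yes, *H. somni* enriches in that broth from at least some culture-positive swabs of this kind. And yes, its DNA peaks near 14 h, with typical coverage three times the 10 h figure or more.

That exact timing is untested for your feedlot and storage period. Enrich four known positives and one negative, pellet 1 mL at 0, 8, 10, 12, 14 and 16 h, and chart each swab's *H. somni* copies per mL by qPCR. Without a rise, distrust negatives. With one, harvest your tracing samples at the peak, pencilling in 14 h for now.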